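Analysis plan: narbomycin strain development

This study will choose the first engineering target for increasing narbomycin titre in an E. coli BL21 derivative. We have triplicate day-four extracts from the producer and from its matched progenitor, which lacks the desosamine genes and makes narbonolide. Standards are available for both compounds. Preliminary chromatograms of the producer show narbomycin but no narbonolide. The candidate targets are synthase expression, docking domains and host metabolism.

Aglycone-free extracts arise either when sugar supply is ample or when the sugar genes suppress polyketide output so strongly that the remainder is all glycosylated. Conversion therefore cannot select our target.

Using separate calibrations, we will divide the producer's molar narbomycin plus narbonolide by the progenitor's narbonolide. If this ratio is far below one, we will first delete the TDP-sugar competitors rmlC, wecDE and vioAB where present, retaining rmlAB. A tenfold gain is possible, but the evidence is limited, so we will verify absolute titre against the parent in triplicate.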